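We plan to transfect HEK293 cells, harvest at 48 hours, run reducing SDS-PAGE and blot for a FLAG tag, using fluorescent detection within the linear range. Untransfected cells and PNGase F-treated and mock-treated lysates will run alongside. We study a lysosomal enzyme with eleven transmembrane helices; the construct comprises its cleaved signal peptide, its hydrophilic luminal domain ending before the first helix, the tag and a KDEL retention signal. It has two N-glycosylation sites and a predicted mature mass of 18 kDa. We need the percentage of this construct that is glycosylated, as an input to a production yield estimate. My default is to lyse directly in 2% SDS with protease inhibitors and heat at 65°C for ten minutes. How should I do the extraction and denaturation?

The main question for this plan is whether glycosylated and unglycosylated molecules reach the blot in the proportions present at harvest. The parent enzyme's eleven helices would raise concerns about poor extraction and aggregation on heating, but the construct contains none of them. Once its signal peptide is cleaved, it is a small hydrophilic protein in the ER lumen, where it can acquire zero, one or two glycans.

From there, a soluble domain would ordinarily be secreted, potentially taking the glycosylated forms preferentially into the medium. The C-terminal KDEL counters this by returning it from the Golgi. Strong expression can cause some leakage, and some molecules may be degraded, but neither population contributes to the yield of a retained product harvested from cells. The cellular pool at 48 hours is therefore the appropriate denominator.

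At harvest, poorly folded, unglycosylated protein could be lost to the pellet in a mild detergent. Direct lysis in 2% SDS avoids that fractionation, and reduction releases disulfide-linked aggregates. SDS, heat and inhibitors together suppress proteolysis, while the denaturing conditions also suppress endogenous deglycosylation. Ten minutes at 65°C will not remove N-glycans, and nothing in this construct calls for a special membrane-protein treatment.

The lysate next meets PNGase F, which SDS inactivates unless it is diluted and sequestered by nonionic detergent. This matters because a failed digest could make glycosylated bands look unmodified, but it concerns only the handling of the digestion aliquots.

On the gel, each glycan should add roughly 2 to 3 kDa, a readily resolvable shift on an 18 kDa protein. An uncleaved signal peptide could mimic that shift, but would persist after digestion, so the planned comparison distinguishes them. Untransfected cells identify unrelated FLAG-reactive bands. Each form carries one tag and detection is linear, so the summed PNGase-sensitive bands divided by the total construct signal in the undigested lane estimate the glycosylated fraction of the cellular product.

I recommend proceeding with direct lysis in 2% SDS with protease inhibitors and ten minutes at 65°C. For the PNGase F and mock aliquots, dilute to about 0.5% SDS or less and add NP-40 to 1% before digestion.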